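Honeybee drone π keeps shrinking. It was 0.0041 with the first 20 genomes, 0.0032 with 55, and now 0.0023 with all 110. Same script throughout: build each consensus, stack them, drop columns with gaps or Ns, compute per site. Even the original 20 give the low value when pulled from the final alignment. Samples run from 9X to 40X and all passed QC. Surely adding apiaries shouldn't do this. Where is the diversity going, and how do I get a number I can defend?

Your diversity is almost certainly going out with the dropped columns. One gap or N in any drone removes a site for everyone, so each added genome shrinks the alignment. Missing calls concentrate in variable regions, where reads map poorly and indels are common, leaving you conserved, reference-like sequence. That explains why the original 20 fall too, which adding apiaries cannot.

To confirm it, count retained columns at 20, 55 and 110 genomes. Then, in the original 20-drone alignment, compare π at sites that survive to the end with π at those later lost. The lost sites should be much more diverse. Rank drones by missingness too, since a few near 9X may cause most of the loss.

Check how the consensus treats weak calls as well. If a doubtful variant becomes N while an equally doubtful reference base is kept, you are selectively deleting polymorphic columns. Filling uncovered positions with reference also lowers π.

For a defensible number, call all 110 jointly from the BAMs as haploids, keeping invariant sites, for example with bcftools mpileup -a AD,DP followed by bcftools call -m --ploidy 1 without -v. Set genotypes to missing below about 4 reads or above twice that drone's median depth, treating variant and invariant sites alike. Mask repeats and places where several drones show mixed alleles, which in haploids suggests collapsed duplicates. Use no minor allele frequency filter, and tolerate missing calls, since even requiring most drones can discard variable sites.

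Then divide total pairwise differences by total pairwise comparisons, using only the drones called at each site. pixy does this, though check that your version accepts haploids. If recalling is impractical, make the same change in your script using the unstripped alignment.

Shallow drones can still look too much like the reference despite passing QC. Plot each drone's depth against its distance to the reference and to a fixed panel about equally related to all apiaries. Estimate π from drones above the depth where distance levels off, using the rest only in depth-matched comparisons.

Report π with the depth cutoff, the number of callable sites and a block bootstrap interval. Show that it holds in random subsets of different sizes, each filtered from scratch, and how much it moves at 70%, 80% and 90% call rates. If it falls as you tighten, the filter is removing variation.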